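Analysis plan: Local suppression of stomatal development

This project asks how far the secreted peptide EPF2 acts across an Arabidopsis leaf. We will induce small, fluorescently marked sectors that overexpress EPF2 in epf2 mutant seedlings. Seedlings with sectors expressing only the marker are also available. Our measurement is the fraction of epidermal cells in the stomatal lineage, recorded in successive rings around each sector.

A difference from marker-only seedlings does not establish that EPF2 signalled to a ring. An overexpressing sector might, for instance, alter growth around it and so exaggerate the apparent range.

We will therefore also induce both sector types in plants lacking all three ERECTA-family receptors, through which EPF2 acts. Their epidermis is already very different, so they must have their own marker-only baseline.

Scoring will be blind, beginning with five plants per group and adding more as the variance requires. For every ring, we will proceed as follows.

1. Calculate A as the EPF2-sector value minus the marker-only value in epf2 plants.
2. Calculate B as the corresponding difference in receptor mutants.
3. Estimate A − B, with a confidence interval across plants.

The range ends at the last ring in an unbroken series showing suppression beyond the control's. We will also check that receptor mutants show no clear suppression beside the sector.

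This calculation assumes comparable nonspecific effects in both backgrounds. That is uncertain because the receptor mutants are dwarfed, so we will report A and B separately too.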